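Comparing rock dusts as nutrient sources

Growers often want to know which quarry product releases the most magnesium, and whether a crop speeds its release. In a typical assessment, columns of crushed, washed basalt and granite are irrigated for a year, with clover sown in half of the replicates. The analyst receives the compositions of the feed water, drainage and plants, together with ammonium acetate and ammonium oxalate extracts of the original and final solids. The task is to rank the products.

Most people begin by adding drainage losses, crop uptake and the rise in extractable magnesium. The last term assumes that the rock's own contribution to the extracts stays fixed. Yet newly crushed rock can yield more than weathered rock, even after thorough washing. The apparent rise is really new secondary material minus lost initial extractability, and it may be negative. Basalt is especially susceptible, so the ranking itself can be distorted.

Using final yields alone overstates weathering, because the reagents also dissolve primary material. Neither error need be small. Where extractable pools are around ten times drainage and uptake combined, a background shift of a tenth rivals both together.

The following procedure keeps these quantities apart.

1. Extract original and final solids under identical conditions. The pool in moles is (extract molarity − reagent blank molarity) × litres of extract × column dry mass / subsample dry mass.

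2. Present both as acetate-extractable and oxalate-extractable magnesium, describing their difference as a net change in extractability.

3. For each rock, subtract the mean of the equally leached unplanted columns from the clover mean. This is the appropriate test of the crop, though it gives only a relative effect.

4. Calculate cumulative drainage export minus inputs plus plant uptake, with no extraction term. Rank the products on this quantity, stating that it is minimum release and that total release could rank differently.

5. Inspect the drainage record for an early pulse, which would fit the loss of highly reactive material. Solids collected afterwards might make a better baseline, but this is untested and misses early precipitates.

6. Compare extract element ratios with primary minerals and glass, and examine the grains. Supersaturated drainage is insufficient evidence of precipitation. Without independent support, secondary formation is unresolved, and final pools only cap the secondary material these reagents recover.

Crushing damage is the inferred cause of the shifting background, and no general correction factor is available.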